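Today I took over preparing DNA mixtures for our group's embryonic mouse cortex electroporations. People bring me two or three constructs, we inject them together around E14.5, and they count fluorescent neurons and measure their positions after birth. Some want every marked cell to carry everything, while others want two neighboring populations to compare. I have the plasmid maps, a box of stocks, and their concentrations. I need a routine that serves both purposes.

The first thing I need from each map is total length. Concentration alone will not tell me which cells get labeled, because DNA seems to move through the progenitor zone much as it does through agarose. Short, supercoiled molecules reach older cells farther out. Long or relaxed ones mostly stay by the ventricle, where later-born neurons originate, and those neurons overtake their predecessors. So the big plasmid ends up biased toward the pia, and the small one also labels a deeper fringe. Reasoning from dilution would send me the wrong way.

My rule will be to match lengths for co-expression and mismatch them for staggered cohorts. I must warn anyone using a little reporter to vouch for a big effector.

Next, every preparation goes on a gel uncut so that I can see its supercoiling, and stocks stay cold. For fluorescent plasmids, each concentration will equal the total concentration multiplied by that plasmid's share of the summed lengths. I will cap the total at about 4 µg/µL. This equalizes copies, though mobility still differs.

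For distinct colors, or a weak large reporter, I will offer a small two-color Cre-switchable reporter at about 2 µg/µL plus a larger Cre plasmid at 15–25 ng/µL. Switched neurons should sit higher. Each Cre stock needs doses compared between hemispheres until color counts are about even. At around 150 ng/µL, I risk losing the unswitched color and dimming the remaining one.

Users should measure pia-to-soma distances, compare populations inside each brain, and count animals as replicates, because field strength and embryo age vary. They also need a size-matched pair to confirm co-expression without displacement, and a color swap because deep cells look fainter.

I expect overlapping bands in layers 2/3, offset by a few tens of micrometers. Support is thin, especially for supercoiling, and there is no length-to-distance formula, so every new pair gets a pilot.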